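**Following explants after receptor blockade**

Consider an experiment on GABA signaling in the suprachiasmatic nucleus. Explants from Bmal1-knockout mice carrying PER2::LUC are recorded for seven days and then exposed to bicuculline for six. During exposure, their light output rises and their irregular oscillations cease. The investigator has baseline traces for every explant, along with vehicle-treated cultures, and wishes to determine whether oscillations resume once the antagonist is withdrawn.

The identity of the drug sets the recovery protocol. Knockout explants given prolonged H-89 or MDL-12,330A generally require two washouts separated by days of recording. Bicuculline is a GABA-A receptor antagonist, and rhythms ordinarily return within one or two days of its removal. A conventional single washout is therefore suitable here.

Each insert, including the controls, is placed in a new dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin. The dish is sealed and recorded at 36 °C for about a week, which accommodates the short lag and several subsequent cycles. A quiet first day is expected and calls for no intervention.

After drift has been subtracted, recovery is identified by recurring peaks whose spacing resembles that explant's baseline. Intervals typically average around 18 hours but scatter widely, so a stable 24-hour period should not be required. Brightness is also a poor guide, since bicuculline raises light output while abolishing the rhythm. The investigator reports the proportion of explants that resume and the time each takes.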